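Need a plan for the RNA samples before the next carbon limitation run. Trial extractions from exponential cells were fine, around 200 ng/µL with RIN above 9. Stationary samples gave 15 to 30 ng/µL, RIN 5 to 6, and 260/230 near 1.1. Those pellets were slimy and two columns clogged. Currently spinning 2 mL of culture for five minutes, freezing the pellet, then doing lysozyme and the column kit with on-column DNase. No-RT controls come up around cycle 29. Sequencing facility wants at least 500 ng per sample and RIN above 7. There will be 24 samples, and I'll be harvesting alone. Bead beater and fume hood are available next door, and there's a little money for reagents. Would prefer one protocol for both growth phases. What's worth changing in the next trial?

I'd switch both phases to a stop solution, bead beating in TRIzol, and column cleanup. The slime is probably polysaccharide clogging the columns, while the unprotected spin and slow lysis allow degradation.

- Harvest 2 mL into 0.4 mL of ice-cold 5% phenol in ethanol, in the hood. Spin cold for two minutes, remove the supernatant and loose slime, and freeze at −80 °C.
- Match input by OD to your successful exponential samples, scaling the stop solution with volume. Two mL of stationary culture may simply overload the column.
- Beat in 1 mL TRIzol with 0.1 mm beads for three 30-second bursts, icing between. Spin out debris at 12,000 g for ten minutes, then extract the supernatant with 200 µL chloroform.
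- Mix the aqueous phase with an equal volume of 70% ethanol, load the column, and add an extra wash to improve 260/230.
- Use DNase in solution, clean up, and repeat the no-RT controls, since cycle 29 suggests some DNA remains.

Trial stationary cells at full and half input in duplicate, alongside an exponential control. Quantify by Qubit if possible: 20 ng/µL in 30 µL is enough, so prioritise integrity. If slime persists, try the high-salt precipitation in the TRIzol manual.

For the real run, prefill labelled tubes, freeze backup pellets, and extract in randomised batches of six.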